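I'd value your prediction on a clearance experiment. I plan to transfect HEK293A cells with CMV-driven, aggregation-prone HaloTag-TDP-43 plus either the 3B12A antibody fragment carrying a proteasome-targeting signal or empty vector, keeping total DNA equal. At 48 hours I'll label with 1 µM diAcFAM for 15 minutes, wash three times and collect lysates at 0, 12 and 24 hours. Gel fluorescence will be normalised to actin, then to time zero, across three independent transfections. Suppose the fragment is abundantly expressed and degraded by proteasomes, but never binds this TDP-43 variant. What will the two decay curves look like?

The diAcFAM ligand enters cells and attaches covalently to HaloTag, so your pulse marks the TDP-43 present at 48 hours. Protein made after washout stays dark, and the fluorescent band follows the loss of that original pool. The fragment can speed this loss by binding TDP-43 and bringing it to the proteasome. Without binding, its targeting signal only brings about its own destruction.

Could an abundant proteasome substrate compete enough to slow TDP-43 clearance anyway? It would have to occupy a large share of the cell's degradation capacity. Proteasomes are plentiful, already handle a heavy flow of short-lived proteins and normally have capacity to spare, so one extra transfected substrate is unlikely to do that. Your fragment is also being degraded, which fits with a working pathway. The aggregation-prone TDP-43 might put some strain on proteasomes or autophagy, but both arms express it, so that helps set their shared baseline. Any remaining competition would slightly slow clearance in the fragment arm, which could not be mistaken for the acceleration you are looking for.

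Co-expression might lower the starting amount of TDP-43 a little, but dividing by time zero takes care of that. Cell growth will dilute the labelled protein relative to actin, and should do so similarly in both arms.

I'd therefore expect the two curves to start at 100% and decline together through 12 and 24 hours, overlapping within the scatter of your three transfections. How steeply they fall depends on this variant's own turnover and the cells' growth rate, but the apparent half-life should be essentially the same with the fragment as with empty vector.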